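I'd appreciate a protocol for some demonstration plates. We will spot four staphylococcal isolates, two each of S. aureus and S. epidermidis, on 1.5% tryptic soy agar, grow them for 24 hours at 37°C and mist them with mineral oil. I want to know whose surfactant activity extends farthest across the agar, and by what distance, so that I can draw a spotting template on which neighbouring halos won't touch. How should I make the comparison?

Measure the halos and take the widest. Comparing these species takes more work when the aim is to name the most active isolate, because an S. aureus strain with a lesser halo than S. epidermidis can have the more active colony extract. That claim calls for a drop-spreading assay as well. Your template depends on distance across the agar, which the halo measures directly, and no extract result would alter that distance.

1. Grow three independent overnight cultures of each isolate in tryptic soy broth, so that you can see how much the reach varies.

2. Pour the agar just as you will for the demonstration, keeping the volume and drying time the same throughout.

3. Spot 5 µL of each culture at the centre of its own plate. You will need twelve plates, and no halo will have a neighbour to run into.

4. Incubate the plates at 37°C for 24 hours.

5. Inside a biosafety cabinet, airbrush each plate with a fine mist of mineral oil. Photograph it immediately, with a scale in the frame.

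6. Measure from the colony edge to the outer edge of the halo in several directions, and average the readings for each plate. The isolate with the greatest mean across its three cultures is the one whose activity reaches farthest. Treat isolates that differ by less than replicate error as tied.

7. For the template, also measure from the centre of each spot to the outer edge of its halo, since the colony takes up room too. Two halos will meet if their centres are closer than the sum of those radii.

Describe the leading isolate as having the widest oil halo at 24 hours on this agar. Then take the largest radius from step 7, double it, add a few millimetres of clearance and use that as the distance between spot centres.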